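A pull-down is meant to tell you how well one protein grips another. You put a bait on beads, catch its partner, wash, and divide partner by recovered bait. But binding can help the bait survive stringent washes. A good binder then gets a bigger denominator, and a defective mutant looks nearly respectable beside it. The general trouble is that the arithmetic assumes a relationship between two quantities that the experiment doesn't honour.

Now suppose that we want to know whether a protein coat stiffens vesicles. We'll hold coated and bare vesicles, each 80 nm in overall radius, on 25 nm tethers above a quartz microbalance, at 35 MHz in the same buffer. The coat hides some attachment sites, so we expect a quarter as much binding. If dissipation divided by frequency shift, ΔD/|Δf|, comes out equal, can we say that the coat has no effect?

Look at who gets the bigger denominator. The bare vesicles do, just like our good binder. And for tethered particles, we happen to know the penalty: |Δf| is proportional to coverage, but ΔD goes roughly as coverage^0.85. With four times the binding, otherwise identical vesicles should score about 19% lower. Equal scores would therefore mean that the bare ones dissipate more at a given frequency shift. We'd be throwing away a real effect.

In the pull-down, you can divide by the fixed bait input instead. Here the reference measures binding perfectly well, and it's the exponent we must change. Don't extrapolate linearly, as you would for directly adsorbed particles, because a ratio running as |Δf|^−0.15 never settles. Zero the signals before binding, check for log–log slopes near 0.85, and fit ΔD = a|Δf|^0.85. Then ask whether the coat lowers a over the frequency shifts that both samples reach.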